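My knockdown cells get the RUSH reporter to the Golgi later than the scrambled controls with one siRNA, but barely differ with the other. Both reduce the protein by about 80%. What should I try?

An off-target effect of the first siRNA is most likely, since equal knockdown should give a similar phenotype. The best test is rescue with an siRNA-resistant construct expressed near endogenous levels. While you make it, try two more independent siRNAs at about 5 to 10 nM, and titrate the first down, since off-target effects often fade before knockdown does.

Also check whether the two target different isoforms, which your antibody might not distinguish, and blot a dilution series, because a small difference in residual protein can matter. Compare cells of similar reporter brightness and confluence.

If rescue fails and the new siRNAs do nothing, drop the first one. If results stay mixed, use CRISPR knockout or CRISPRi, as the remaining 20% may be enough for normal transport.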